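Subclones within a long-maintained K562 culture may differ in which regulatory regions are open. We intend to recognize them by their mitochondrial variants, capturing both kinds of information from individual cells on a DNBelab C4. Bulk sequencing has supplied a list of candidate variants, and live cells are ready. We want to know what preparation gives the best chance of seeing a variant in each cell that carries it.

Copying the 10x formaldehyde fixation is customary, but on C4 it sacrifices mitochondrial coverage. With d independent molecules covering a site, a variant at fraction p is missed with probability (1 − p)^d. Only amplified molecules count toward d, and crosslinks may block amplification after encapsulation. This suggests a fixative that forms none. Before permeabilizing, incubate washed cells in 1 mL of cold absolute methanol on ice for 10 minutes. Expect the mitochondrial share to climb from roughly a seventh to over half. Evidence remains sparse, so verify this on a split culture.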